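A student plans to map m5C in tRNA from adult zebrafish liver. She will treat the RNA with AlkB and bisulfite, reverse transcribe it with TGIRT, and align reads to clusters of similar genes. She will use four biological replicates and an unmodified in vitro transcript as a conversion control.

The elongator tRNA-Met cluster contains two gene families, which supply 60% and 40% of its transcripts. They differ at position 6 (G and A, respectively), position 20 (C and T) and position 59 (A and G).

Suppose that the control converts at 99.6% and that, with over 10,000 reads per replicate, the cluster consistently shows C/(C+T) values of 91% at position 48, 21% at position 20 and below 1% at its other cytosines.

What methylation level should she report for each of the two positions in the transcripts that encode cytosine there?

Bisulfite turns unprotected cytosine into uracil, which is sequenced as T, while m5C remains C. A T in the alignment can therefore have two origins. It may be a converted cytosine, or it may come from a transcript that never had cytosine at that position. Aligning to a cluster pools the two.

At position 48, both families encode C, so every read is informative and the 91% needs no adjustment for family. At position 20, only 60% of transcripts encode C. Before dividing by that share, we should ask which family the C reads came from. Out of 1,000 representative reads, 210 show C, and 400 come from transcripts with uridine at that position. Just over half of those 400 being misread would account for everything.

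That is a real possibility in native tRNA. Position 20 is a familiar site for modified uridines, including acp3U, and is not a usual site for m5C. AlkB would not remove acp3U, and TGIRT tends to misincorporate at bases whose pairing face is blocked. The conversion control has no such modifications, so its 99.6% offers no reassurance, and a systematic error would recur in all four replicates. Rescaling could simply enlarge an artefact.

She should report about 91% m5C at position 48 and leave position 20 uncalled, as possible misreading of a modified uridine. To resolve it, she should count position 20 separately in reads with G6 and A59 and in reads with A6 and G59, and quote a level only if retention persists in the first group.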